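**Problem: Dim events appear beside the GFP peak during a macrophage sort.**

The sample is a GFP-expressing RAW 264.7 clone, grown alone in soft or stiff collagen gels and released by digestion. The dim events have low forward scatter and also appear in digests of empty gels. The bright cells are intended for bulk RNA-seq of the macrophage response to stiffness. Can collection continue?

**Assessment:** Yes, the dim events are gel debris. Fluorescence misleads about identity when other lineages also express the reporter. That happens in whole zebrafish larvae, where metaphocytes, neutrophils, and dendritic-like and NK-like cells transcribe *mpeg1.1* and pass its GFP gate, making separate identity checks necessary. These gels were seeded with one macrophage clone, so no other lineage is present.

**Action:** Exclude debris by scatter, gate viable singlets, and collect the bright peak. Rerun a little of the product, then prepare libraries as usual.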